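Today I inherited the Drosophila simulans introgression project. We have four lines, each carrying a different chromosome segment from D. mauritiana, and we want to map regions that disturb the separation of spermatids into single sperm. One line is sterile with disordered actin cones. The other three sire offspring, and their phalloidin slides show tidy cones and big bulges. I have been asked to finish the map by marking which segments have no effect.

Can I exclude those three segments yet? A male could breed using only his successful cysts, and tidy cones can travel without leaving separate sperm behind. I could erase a region with a large effect. Each line I want to exclude therefore needs transmission electron microscopy.

I'll section testes from several males per line, aged two to four days, beside the simulans parent. Immature cysts share cytoplasm anyway, so I'll choose central ones with differentiated mitochondrial derivatives and a dark major derivative. Those landmarks come from melanogaster, and I must check in the parent how often they pick unfinished cysts.

My score sheet needs two columns. One asks whether every spermatid has its own membrane around a single axoneme and its derivatives. The other asks whether the cytoplasm is gone, since a wrapped spermatid can keep large fingers of it.

I'll fix a tolerance first, count each cyst once, and compare defective fractions per male. A segment comes off the map only when both columns match the parent within that tolerance. Until then, all three stay unresolved.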